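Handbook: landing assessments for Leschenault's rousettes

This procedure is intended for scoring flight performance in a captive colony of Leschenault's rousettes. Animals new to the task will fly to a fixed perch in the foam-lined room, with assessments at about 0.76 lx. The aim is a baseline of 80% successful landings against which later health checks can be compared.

Egyptian fruit bats, although nocturnal echolocators, miss this baseline when started at 0.76 lx, yet quickly regain it there after lit training. Their relatives may differ, so check.

1. Start a few beginners at each of 28 and 0.76 lx, allowing about 100 trials each to reveal stalling.
2. Give lit bats scoring 80% on two consecutive days roughly 90 further trials, because immediate transfer is uncertain.
3. Retrain them at 0.76 lx, keeping the perch where they learned it.
4. If dim starters match them, omit lit training. If only light starters qualify, adopt it colony-wide.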